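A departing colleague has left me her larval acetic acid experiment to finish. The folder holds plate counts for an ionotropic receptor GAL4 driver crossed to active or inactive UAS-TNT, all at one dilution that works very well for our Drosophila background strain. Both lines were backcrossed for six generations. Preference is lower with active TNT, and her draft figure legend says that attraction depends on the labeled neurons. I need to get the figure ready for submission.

For now, I can report only a genotype difference. Nothing here shows how active-TNT larvae behave without a driver, and that strain can apparently be less attracted on its own. Six backcrosses would not remove the insertion, and the inactive line would not reveal leakage of functional protein. The evidence for this is limited to one odorant and assay, so I have to measure it here.

I will cross both TNT lines to our background strain and test the offspring beside the driver with inactive TNT over a dilution series. Before testing any more silenced larvae, I will commit to the lowest dose where all three show strong, comparable attraction. If her dilution passes, it can stay.

Then all four genotypes run together, each on about 20 plates of 50, scored as (odor − solvent)/(odor + solvent). After a driver-by-TNT-form ANOVA, silenced larvae must differ from both driven inactive and undriven active larvae. I will estimate the active-minus-inactive gap with the driver, less that gap without it, with a confidence interval. Equal gaps would leave her legend unsupported.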